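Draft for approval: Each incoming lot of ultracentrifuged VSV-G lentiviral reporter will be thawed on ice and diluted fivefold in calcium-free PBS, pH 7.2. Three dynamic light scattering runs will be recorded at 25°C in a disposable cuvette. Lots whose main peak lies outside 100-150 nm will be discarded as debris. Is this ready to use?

Comments: The acceptance rule equates one detected object with one individual. When individuals are too close to be told apart, a method reports fewer and broader entities. Analyses that group neural responses can miss encoded variables in this way, probably partly because similar groups fuse. Here, virions diffusing together would read as one large particle, and usable lots would be discarded.

With little serum per virion, this vector self-aggregates even in neutral, calcium-free buffer. Expect a main peak near 400-500 nm, which need not mean inactivity. Please revise as follows.

1. Measure the unfiltered sample, the diluent and a mock preparation with fixed attenuation and position.
2. Titrate serum up to 10% at several vector dilutions, below pH 7.4. Clusters should give way to a peak near 60-100 nm.
3. Since serum itself scatters there, confirm that the dispersed sample keeps its signal through a 0.2 µm filter.
4. Before calling a large peak debris, test whether anti-VSV-G beads remove it.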